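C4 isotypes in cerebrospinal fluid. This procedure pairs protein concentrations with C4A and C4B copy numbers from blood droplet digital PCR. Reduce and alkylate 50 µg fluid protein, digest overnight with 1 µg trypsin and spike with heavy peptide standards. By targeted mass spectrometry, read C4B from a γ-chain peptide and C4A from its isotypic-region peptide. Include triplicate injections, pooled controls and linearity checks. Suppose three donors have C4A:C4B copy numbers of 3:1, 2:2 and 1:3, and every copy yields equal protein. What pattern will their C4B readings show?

Starting at the genes, your donors have one, two and three C4B copies, so their true C4B protein should run 1:2:3. Each also has four C4 copies in total. Both isotypes are made as a single precursor and cut into disulfide-linked β, α and γ chains. The residues that define the isotype, PCPVLD in C4A and LSPVIH in C4B, lie in the C4d region of the α chain. The γ chain is common to both.

Before sampling, some C4 may be activated and attach to surfaces through its thioester. Further cleavage leaves C4d behind and releases C4c, which carries the γ chain. That could shift the balance between your two peptides in inflamed tissue, but is unlikely to create a threefold gradient among otherwise comparable donors. Loading a fixed 50 µg also makes the readings relative to total fluid protein, which adds scatter unrelated to isotype.

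The decisive step is the measurement itself. Reduction separates the chains, and trypsin releases the same γ-chain peptide from C4A as from C4B, with identical mass, retention time and fragments. Nothing on it records which isotype it came from. The heavy standard will quantify that combined pool accurately, and the replicate injections, pooled controls and linearity checks can all pass. The name C4b, for the activation fragment that both isotypes produce, makes this an easy assignment to get wrong.

The three "C4B" readings will therefore be essentially equal, about 1:1:1, because they measure total C4 from four copies. They will overstate true C4B by about 4-fold, 2-fold and 1.3-fold, while the C4A readings should fall 3:2:1. To recover the 1:2:3 pattern, measure the C4B isotypic peptide containing LSPVIH with its own heavy standard, and relabel the γ-chain result as total C4. Subtracting C4A from total is a fallback, but it is sensitive to unequal digestion yields and least precise in the 3:1 donor.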